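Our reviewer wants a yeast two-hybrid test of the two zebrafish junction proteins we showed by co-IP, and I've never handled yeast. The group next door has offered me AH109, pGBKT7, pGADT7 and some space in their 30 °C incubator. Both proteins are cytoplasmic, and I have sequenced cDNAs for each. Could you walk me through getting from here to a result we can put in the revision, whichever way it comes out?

Take up the offer, test both orientations, and allow about a month. Clone each cDNA in frame into both pGBKT7 (bait, kanamycin in E. coli) and pGADT7 (prey, ampicillin), then sequence them. Ask your neighbours for the controls pGBKT7-53, pGBKT7-Lam and pGADT7-T too. You will need YPDA and three SD dropout media: -Leu/-Trp to select the plasmids, -Leu/-Trp/-His to detect interaction, and -Leu/-Trp/-His/-Ade for higher stringency.

Grow a fresh AH109 colony overnight in YPDA, shaking at 30 °C, dilute to OD600 0.2 in 50 ml, and harvest at about 0.8. Wash in water and divide into ten pellets. To each, add 240 µl 50% PEG 3350, 36 µl 1 M lithium acetate, 50 µl boiled carrier DNA (2 mg/ml) and 34 µl water containing 500 ng of each plasmid. Mix, heat at 42 °C for 30 minutes, pellet, resuspend in water and plate on -Leu/-Trp. Colonies take three days, and turning pink is normal.

Transform both test pairs, each of your four constructs with the opposite empty vector, p53 with T (positive), and lamin with T (negative). Suspend three separate colonies of each at OD600 0.5, spot 5 µl of tenfold dilutions on all three media, and photograph on days three and five.

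Growth beyond both matching empty-vector controls indicates interaction, even if only on -Leu/-Trp/-His. If a bait grows with empty prey, titrate the His3 inhibitor 3-AT from 1 to 20 mM, or rely on the other orientation. Beta-catenin and plakoglobin are known for this self-activation.

If the spots are negative or disagree, test more colonies, because a real interaction sometimes activates the reporters in only a small minority. Patch 100 individually per test pair and empty-vector control on -Leu/-Trp and on -Leu/-Trp/-His/-Ade with X-alpha-Gal. Report the fraction that grow and turn blue. A clear, repeatable excess over the controls counts even if most fail.

For the revision, repeat from a fresh transformation and show the spots with all controls, plus Myc (bait) and HA (prey) blots. A positive supports direct binding. Report a negative as "no interaction detected by two-hybrid", with the number of colonies tested. This leaves your co-IP standing, since binding may need a bridging partner or a modification absent in yeast. If only a few colonies respond, or the reviewer presses on directness, offer a pull-down with purified proteins.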